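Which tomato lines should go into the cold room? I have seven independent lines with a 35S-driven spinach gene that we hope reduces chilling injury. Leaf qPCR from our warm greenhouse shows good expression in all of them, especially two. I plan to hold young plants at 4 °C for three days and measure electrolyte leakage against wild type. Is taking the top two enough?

Choose after measuring expression in the cold. A 35S transcript that is plentiful in the greenhouse may dwindle during chilling, so unchanged leakage could conceal a protective gene. Evidence for such losses is narrow and comes from salt stress, but checking is easy.

Sample chilled and warm plants of every line and wild type during your three-day treatment, using at least three independent pools each. Compute ΔCt = Ct(transgene) − mean Ct(references), with cold-stable references. Keep the lines with the lowest chilled ΔCt. Each cycle above the warm value means roughly a halving of transcript.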